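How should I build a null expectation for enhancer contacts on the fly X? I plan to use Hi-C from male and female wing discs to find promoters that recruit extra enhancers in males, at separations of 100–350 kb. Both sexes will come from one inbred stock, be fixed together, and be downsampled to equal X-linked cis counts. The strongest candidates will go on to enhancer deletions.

The obvious worry, that one X yields fewer reads than two, is covered by your downsampling.

What remains is that you are seeking local changes in a structure that is attached to a companion in one group and free in the other. An attachment can affect the shape of the whole structure. Once it is gone, many individual measurements may move together, and each can look like a specific event.

Fly homologs pair in somatic cells, so your female X has such a companion. You might expect its absence simply to remove contacts, making any male gain more convincing. Polymer simulations predict the reverse for relative contact frequency: the unpaired chain decays more slowly, even with identical chromatin states, probably through greater flexibility. Your separations fall within the affected range, so a female background could have you deleting enhancers whose apparent recruitment is a chromosome-wide shift.

Give pairing its own place in the null. Balance each X separately, excluding the first two diagonals, and take the median signal at each separation for each sex. Do this by chromatin state too, because active regions decay more slowly even when paired. Score each candidate against its own sex and state, and don't substitute phased female cis reads for the male curve.

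Then simulate tethered and untethered copies with the same state labels, letting each refold, and favour candidates whose gain exceeds what unpairing predicts. The model only partly explains strong contacts on the male X, so use that excess to rank your deletions, without yet calling it regulation.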